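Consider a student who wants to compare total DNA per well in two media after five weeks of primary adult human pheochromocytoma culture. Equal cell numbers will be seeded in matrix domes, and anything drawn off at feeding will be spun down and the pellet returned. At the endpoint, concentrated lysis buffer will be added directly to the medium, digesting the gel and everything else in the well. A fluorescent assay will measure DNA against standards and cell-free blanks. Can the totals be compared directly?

They can. First platings of this tumour give rise to organoids outside the dome, which are missed when only the gel is imaged or collected. Here, however, the lysate contains the entire contents of the well. An organoid on the floor or in the medium contributes its DNA just as a cluster within the matrix does, so its position has no bearing on the total. The student should subtract the blank, convert fluorescence to concentration with the standard curve, multiply by lysate volume, and compare DNA per well between the two media.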